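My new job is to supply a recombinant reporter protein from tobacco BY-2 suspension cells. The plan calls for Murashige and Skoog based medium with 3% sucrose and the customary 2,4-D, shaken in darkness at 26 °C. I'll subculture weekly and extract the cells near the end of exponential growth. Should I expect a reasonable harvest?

There's a carbon supplement in a plant production culture here, and something added for growth doesn't necessarily help output. I know that illuminated Physcitomrella using the actin5 promoter can lose most of its product over two or three weeks in 1% sugar, although no one knows how. There the sensible course is to omit sugar and try auxin.

But omitting it can only pay when cells have another source of carbon. The moss has photosynthesis. BY-2 cells are non-photosynthetic, and sucrose supplies the energy and material for everything they make, my reporter included.

I expect normal growth and whatever yield this line ordinarily supports. I'll make up the medium with the full 3% and harvest as planned.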